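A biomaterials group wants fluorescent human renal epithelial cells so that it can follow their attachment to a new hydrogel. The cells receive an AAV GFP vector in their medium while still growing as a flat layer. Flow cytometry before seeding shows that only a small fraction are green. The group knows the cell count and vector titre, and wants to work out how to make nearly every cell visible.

Suppose each cell is offered m vector genomes, each independently producing expression with probability p. The labelled fraction is then approximately f = 1 − exp(−mp). Moving from a tenth to nine tenths requires about twentyfold greater mp. Raising m is costly, whereas the capsid can change p enormously, even without any tissue to penetrate.

Therefore begin with AAV6, which tends to label most of these cells while AAV2 and AAV9 label few. Evidence is narrow, so compare capsids carrying one cassette at m = 100,000, reading f against untreated cells at 72 hours, before trying longer waits.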